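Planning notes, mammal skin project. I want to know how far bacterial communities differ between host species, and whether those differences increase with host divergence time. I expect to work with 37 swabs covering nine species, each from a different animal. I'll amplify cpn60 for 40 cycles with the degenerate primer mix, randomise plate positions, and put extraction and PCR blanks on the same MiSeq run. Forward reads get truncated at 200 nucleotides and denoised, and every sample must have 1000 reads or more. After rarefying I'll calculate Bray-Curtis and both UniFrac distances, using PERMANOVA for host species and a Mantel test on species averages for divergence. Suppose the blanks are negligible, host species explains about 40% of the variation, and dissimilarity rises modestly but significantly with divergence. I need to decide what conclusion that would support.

If the conclusion proved wrong despite clean blanks, one unseen cause could be amplification bias. Degenerate primers and 40 cycles distort abundances, but the same preferences apply to every sample. They can alter distances, yet inventing this trend would require distortion that tracks host ancestry without underlying community differences. That is unlikely, particularly if the three metrics agree, and cpn60 is usually single-copy.

Blanks also cannot reveal whether related hosts share diet, housing or collection site. This is plausible, but it limits the causal explanation rather than erasing the association.

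The size of the effect needs some care. Nine groups among 37 samples explain about 8/36, or 22%, by chance, so 40% corresponds to an adjusted value near 23% and a pseudo-F of about 2.3. Averaging by species appropriately makes the Mantel test rest on nine hosts.

The results would support the conclusion that cpn60-profiled skin communities differ moderately among these species, given a significant PERMANOVA not driven solely by dispersion, and that more distantly related hosts tend to carry more dissimilar communities. This is a modest pattern of phylosymbiosis, which does not by itself demonstrate codiversification or separate ancestry from shared ecology.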